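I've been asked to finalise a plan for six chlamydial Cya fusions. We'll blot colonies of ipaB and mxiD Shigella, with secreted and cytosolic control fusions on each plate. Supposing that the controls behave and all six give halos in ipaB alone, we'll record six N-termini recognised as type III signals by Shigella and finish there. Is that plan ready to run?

This rests final calls on a quick screen, which makes me pause, because a test that misses real cases can't support a claim of absence. Colony blots do miss secreted fusions, for unknown reasons. An expressed fusion with no halo therefore needs a liquid test, with the supernatant band judged against its expression.

But that error needs a negative to misread, and the outcome we're planning for has none. All six would have halos, with the secretion-deficient mxiD strain showing that release depends on the apparatus. That is enough to establish a signal, and we claim nothing about delivery into host cells.

I'll run the plates as written and, on that outcome, record six signals supported by colony blot.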